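In a young mouse's gut lymph nodes, one subset of the immune cells called Thetis cells makes very little of its identifying marker, RORγt. Demand that signal in your cytometer and you lose nearly half the subset. Any entrance test set by the brightest members can shut out the dim ones.

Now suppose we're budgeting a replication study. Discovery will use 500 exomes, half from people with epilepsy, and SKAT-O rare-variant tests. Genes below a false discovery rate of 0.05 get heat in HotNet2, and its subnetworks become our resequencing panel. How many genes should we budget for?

Notice that our panel inherits an entrance test, and faint candidates fail it however real they are. Significance is our marker, and causal genes with modest p-values are our dim cells. Diffusion won't warm them enough, so we'd order too small a panel. Below 20 heated genes, the program may not even run.

The cytometrist can drop the marker altogether. We can't, because HotNet2 filters a shortlist, and padding that to 50 or 100 can leave most of its output false. Local FDR inflections are too unstable to guide us. So give heat of −log p to network genes with q below 0.5, or to the top 20 if fewer pass, and zero to the others. You'll usually need that fallback, so budget provisionally for up to 20 genes.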